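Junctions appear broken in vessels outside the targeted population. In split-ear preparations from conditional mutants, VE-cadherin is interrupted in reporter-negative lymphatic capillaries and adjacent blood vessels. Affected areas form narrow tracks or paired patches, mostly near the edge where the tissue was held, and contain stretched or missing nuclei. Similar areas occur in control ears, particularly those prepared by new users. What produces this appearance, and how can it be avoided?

This is almost certainly mechanical damage from forceps and peeling. Paired patches match the two forceps tips, narrow tracks match dragging or scraping, and stretched or missing nuclei indicate crushed or torn cells. Its presence in controls and blood vessels, and its association with new users, argue strongly against a genetic effect.

To avoid it:

1. Hold the ear only at its cut base or a margin that will be trimmed off, using smooth forceps and as few grips as possible.
2. Start the split at the thick base and peel slowly in one movement, keeping the tissue wet with PBS.
3. Fix before further cleaning, for example in 4% paraformaldehyde for 30 to 60 minutes, and lift remaining cartilage away without scraping the dermis.
4. Change solutions by pipette in the same well, and mount dermis towards the coverslip without pressing or sliding it.

To confirm the cause, deliberately pinch a control ear at a recorded position before fixation and stain for VE-cadherin and nuclei. This also makes a useful training image.

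Existing samples remain usable away from the damage. Exclude areas blind to genotype, using nuclear distortion and a fixed margin from the held edge rather than junction appearance, since normal capillary buttons are discontinuous. Have each operator prepare both genotypes. Only abnormalities that persist in undamaged mutant tissue warrant a biological explanation.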